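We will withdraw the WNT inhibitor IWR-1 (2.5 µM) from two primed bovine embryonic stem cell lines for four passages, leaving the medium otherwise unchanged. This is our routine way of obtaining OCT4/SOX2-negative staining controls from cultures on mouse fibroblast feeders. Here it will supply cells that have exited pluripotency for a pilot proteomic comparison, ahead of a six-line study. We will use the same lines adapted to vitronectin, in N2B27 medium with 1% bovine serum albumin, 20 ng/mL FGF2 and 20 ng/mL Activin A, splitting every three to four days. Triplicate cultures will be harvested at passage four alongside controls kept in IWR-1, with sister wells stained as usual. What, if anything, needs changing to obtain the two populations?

Your controls keep IWR-1, FGF2 and Activin A and are already adapted to vitronectin, so they should stay pluripotent. For the withdrawal arm, four passages give 12 to 16 days, ample to wash out the inhibitor and dilute existing OCT4 and SOX2 protein, provided the cells stop making them.

Whether they stop depends on what withdrawal releases. IWR-1 stabilizes AXIN and so promotes β-catenin destruction. Removing it allows a response to WNT, but does not supply any. In your routine cultures, WNT can come from the feeders as well as from the stem cells. Moving to vitronectin removes the feeder source, along with any other feeder signals that help drive exit.

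Could the new conditions replace it? N2B27 and vitronectin supply no WNT, and although albumin preparations can help keep secreted WNT soluble, they are not a dependable source. The cells might make enough themselves, but your feeder experience cannot establish that. Meanwhile, FGF2 and Activin A continue to support primed self-renewal, and regular splitting may favour undifferentiated cells over any that differentiate and reattach poorly.

There is therefore a real risk that the cells reaching passage four remain largely OCT4/SOX2-positive, though labs report mixed results on whether feeder-free bovine cells keep these markers without IWR-1. Your proteomics would then compare pluripotent cells with and without a tankyrase inhibitor, and sister wells stained at harvest would reveal this only after the cultures were spent.

Returning to feeders would restore the familiar conditions, but would introduce mouse proteins that share many peptides with bovine ones. Waiting longer would not supply a missing signal. Activating the pathway directly with a GSK3 inhibitor avoids both problems, although the resulting proteome will reflect induced differentiation, probably towards mesendoderm, together with the drug's other effects.

I would therefore keep vitronectin and your IWR-1 controls, but add CHIR99021 when you withdraw IWR-1, taking about 3 µM as a starting dose that is untested in these lines. Stain sister wells from both lines at passages one and two so that you can adjust the dose, and make loss of OCT4 and SOX2 in your usual final stain the condition for sending the passage-four harvest to proteomics.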